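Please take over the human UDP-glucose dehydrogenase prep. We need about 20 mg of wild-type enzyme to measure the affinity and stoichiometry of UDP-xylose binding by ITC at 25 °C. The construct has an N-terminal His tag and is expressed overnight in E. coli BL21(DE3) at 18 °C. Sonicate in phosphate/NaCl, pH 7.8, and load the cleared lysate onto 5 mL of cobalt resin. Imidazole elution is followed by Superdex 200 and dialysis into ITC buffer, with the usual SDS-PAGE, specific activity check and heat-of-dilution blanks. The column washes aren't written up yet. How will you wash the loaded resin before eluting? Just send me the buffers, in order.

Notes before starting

My default would be lysis buffer followed by a little imidazole. Cobalt binds few host proteins and the Superdex follows, so purity hardly calls for more. Chaperones are possible, but expression at 18 °C reduces that worry, and the gel would show them. Leftover imidazole could produce mixing heats, but gel filtration and dialysis will remove it.

What bothers me is that ITC counts empty sites. E. coli does not normally make UDP-xylose, which sounds reassuring. However, overexpressed enzyme will be making UDP-glucuronate all night, and the host's ArnA can convert that to UDP-4-keto-xylose, a close relative of my ligand. That could arrive bound in the very pocket I want to titrate, lowering the apparent stoichiometry or affinity. The gel and dilution blanks would miss it, and saturating substrate could displace it in the activity assay.

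Would it just wash away? Twenty milligrams on 5 mL of resin is roughly 70 micromolar sites, so a ligand with micromolar or tighter affinity would keep rebinding, and closure of the hexamer around it could slow escape further. I cannot count on dialysis either. Excess UDP-glucose should compete it off while the protein is immobilized, and should itself leave more readily afterwards. I will omit NAD+ to avoid making NADH and covalent intermediates. Carryover is only a risk, but it bears directly on the measurement and the extra wash is cheap.

The order I will send, all cold and based on 50 mM phosphate, 300 mM NaCl, pH 7.8, is 50 mL of plain buffer, then 50 mL with 10 mM imidazole, then 50 mL with 2 mM UDP-glucose run slowly over an hour, then 100 mL of plain buffer before elution. I am reasonably confident this will leave the sites free. Before titrating, I will heat-denature an aliquot of the dialysed protein and check its supernatant against dialysate for nucleotide absorbance near 260 nm, which would reveal either the original passenger or leftover UDP-glucose.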